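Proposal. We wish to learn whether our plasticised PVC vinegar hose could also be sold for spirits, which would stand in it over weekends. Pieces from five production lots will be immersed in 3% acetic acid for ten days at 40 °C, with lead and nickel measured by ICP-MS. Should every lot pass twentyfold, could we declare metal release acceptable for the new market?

Review. Batch variation would be the usual objection, but five lots address it reasonably. My concern is carrying a safety margin from one solvent over to another. Solvents reach different ingredients of a compounded material, so even a large margin may vanish in the move. Alcohol might free metal associated with your hose's organic additives, in which case the acid figures would flatter it.

In elastomers, acid is not dependably the severest liquid: 50% ethanol can release much more nickel, and sometimes over a hundred times more lead. The mechanism is unsettled, and for PVC this is only a suspicion. To check, expose separate pieces to acid and to 50% ethanol, at 2 mL per cm² on your schedule, with blanks for each. Judge each metal on whichever result is greater, and list spirits above 50% as untested.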